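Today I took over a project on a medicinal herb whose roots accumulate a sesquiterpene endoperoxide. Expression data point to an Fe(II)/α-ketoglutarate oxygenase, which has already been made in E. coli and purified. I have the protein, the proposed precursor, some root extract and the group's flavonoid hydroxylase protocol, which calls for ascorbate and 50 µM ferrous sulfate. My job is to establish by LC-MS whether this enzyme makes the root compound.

I should run the first assay with no added iron and let the metal already bound to the protein do the work. The flavonoid protocol was written for products that tolerate free Fe(II). An endoperoxide may instead be cleaved and rearranged, with ascorbate keeping the iron reduced. I would then see the right mass at the wrong retention time and might reject the correct gene.

I will combine about 10 µM enzyme, 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. A second tube will also get 100 µM FeSO₄, purely for comparison. I will sample both over 2.5 hours at 30 °C, stop the samples without acid and run them beside the root extract. Any equal-mass peak that takes over in the second tube is a suspected artifact.

The evidence for this precaution is thin and may not extend to my compound, so the pair of tubes will decide. If their products agree, I can supplement as usual. If the first shows no turnover, I will load the protein with iron, desalt it and try again.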